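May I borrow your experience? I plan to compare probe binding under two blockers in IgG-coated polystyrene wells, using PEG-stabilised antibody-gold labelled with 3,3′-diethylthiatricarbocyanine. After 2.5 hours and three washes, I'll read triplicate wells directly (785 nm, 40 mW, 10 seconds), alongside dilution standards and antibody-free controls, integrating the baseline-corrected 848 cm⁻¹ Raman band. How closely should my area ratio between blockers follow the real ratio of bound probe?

I find it easiest to follow one particle through the assay. It spends 2.5 hours diffusing above the blocked surface, with its dye held against the gold beneath the PEG. If it meets accessible IgG, it binds, probably through several antibodies, and stays through the washes. Could one blocker change its brightness along the way? That would take appreciable dye loss or aggregation, and the PEG coat protects against both, so I'd expect similar signal per particle in the two conditions.

Next it sits under the laser for ten seconds. The dye absorbs near 785 nm, which gives strong resonance enhancement but also allows some bleaching or heating at 40 mW, depending on the focus. The gold quenches the dye's excited state, though, and particles under either blocker receive the same exposure. Any fractional loss should largely cancel in the ratio, provided the wells are equally wet and read at the same focus.

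The beam also reaches the plastic beneath the particle, so I wonder whether polystyrene could be counted as probe. Its dominant band is near 1001 cm⁻¹, with others near 620, 795 and 1031 cm⁻¹, all separable from 848 cm⁻¹. It has only weak structure around your band, whereas the reporter is both surface and resonance enhanced. That small contribution would pull the ratio towards one only if binding were close to the detection limit, and your antibody-free wells will show how high that floor could be.

I'd expect your area ratio to follow the real ratio of bound probe closely, to within well-to-well scatter, which I'd roughly put at 10 to 20 percent. Use the same integration window throughout, and check that both signals are clear of background and within the linear range of your standards. Subtracting each blocker's antibody-free control then gives you the ratio of antibody-dependent binding.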